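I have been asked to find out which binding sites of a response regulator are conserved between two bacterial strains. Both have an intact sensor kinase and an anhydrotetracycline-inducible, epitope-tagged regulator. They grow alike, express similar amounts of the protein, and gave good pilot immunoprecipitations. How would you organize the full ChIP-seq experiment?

Plan on two inducer doses for each strain, with phosphorylation measured throughout. Even with intact kinases and matched expression, the phosphorylated fraction can vary about fivefold. That can make shared sites look unique to either strain. Extra induction may rescue weak sites in one while adding background in the other.

1. Find a low dose that restores regulation or yields clean peaks, then quadruple it, for example from 50 to 200 ng/ml. Verify by Western blot that protein rises.
2. Run Phos-tag gels for all four conditions. Phospho-aspartate is fragile, so keep samples cold and unboiled, apart from a heated control. Divide the shifted signal by the sum of both bands.
3. Multiply this fraction by abundance to estimate which strain needs more inducer. Do not normalize reads with it.
4. Process replicate ChIP samples for all conditions together, including untagged and uninduced cultures.
5. Use one standard, such as enrichment above four and an irreproducible discovery rate below 0.05. Report each dose, and score sites as shared when both strains pass at either dose.
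6. Examine enrichment at every site, splitting promoters from the rest, and revisit absences with a looser enrichment cutoff. Many weak peaks that grow with induction over identical DNA suggest a global activity difference. Opposite shifts in the two classes can also reflect phosphorylation, so never rank activity by peak number. Try another dose if signal stays poor.
7. Before declaring a site unique, even one absent at both doses, consider phosphorylation. Then look for missing genes or altered promoters.
8. Compare targets with mutant transcriptomes. High induction shows possible binding, while weak binding at low induction may be physiological.

The two-dose evidence is correlational and narrow, and other labs report mixed outcomes. Check your regulator by mapping it in a kinase-deficient derivative of the more phosphorylated strain.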